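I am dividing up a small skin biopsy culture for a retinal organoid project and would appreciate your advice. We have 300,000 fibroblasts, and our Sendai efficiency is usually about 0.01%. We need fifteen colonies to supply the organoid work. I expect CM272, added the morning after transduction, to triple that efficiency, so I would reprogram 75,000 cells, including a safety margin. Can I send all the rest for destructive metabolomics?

Keep those cells, and drop the CM272. After Sendai transduction it can leave you with no colonies, whatever margin you plate. It induces interferon response genes, which probably block the vector's RNA replication and cut off the reprogramming factors.

At your untreated efficiency, you need 15 / 0.0001 = 150,000 cells, plus a reserve. Release only what remains. To use the drug, switch to episomal plasmids and establish that baseline first.

The evidence is slim, so you could check with three wells per arm of expendable fibroblasts, tracking vector RNA, viability and colonies.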